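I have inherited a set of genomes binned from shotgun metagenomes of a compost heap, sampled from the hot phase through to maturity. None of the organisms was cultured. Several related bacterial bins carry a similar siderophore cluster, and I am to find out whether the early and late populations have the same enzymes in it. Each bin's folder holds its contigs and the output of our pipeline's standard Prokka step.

Binning changes where the DNA came from, but the annotation behaves as it would for an isolate. Prokka's defaults reject a coding sequence that overlaps a predicted RNA, including a weak antisense tRNA. If I reused those files, I could mistake a rejected enzyme for ecological turnover. antiSMASH would not restore it, because it only finds genes in records that have none.

So I will start from each bin's contigs:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir bin01_out bin01.fna`

Reference clusters get the same treatment, although I will keep their curated names. I will match genes by protein similarity and order, then add our locus tags by position and strand.

Each empty cell needs a tblastn search and a look between the flanking genes. A lone tRNA in a gene-sized space would send me to Prokka's log for an excluded coding sequence. Bins are fragmented, so wherever a contig stops short of the expected position, I will write "unresolved". I do not know how often the filter removes real genes, but comparing both sets of calls will expose the candidates here.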